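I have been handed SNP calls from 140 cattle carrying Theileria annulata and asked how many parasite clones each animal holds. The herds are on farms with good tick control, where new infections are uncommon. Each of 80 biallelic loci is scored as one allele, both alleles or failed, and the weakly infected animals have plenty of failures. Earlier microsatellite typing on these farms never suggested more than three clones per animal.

The blood stages are haploid, so I can use THE REAL McCOIL's categorical method. I am tempted to set maxCOI to 20 and trust homozygous calls to exclude high values. But in low-transmission malaria simulations, generous caps sometimes give single-clone samples huge estimates, particularly those with many missing or minor-allele calls. My weak samples could be vulnerable. I will follow the microsatellites, setting maxCOI to 3 and the starting value, M0, to 2. Since this is another parasite, I will check by rerunning with higher caps, accepting increases only where heterozygous calls support them.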